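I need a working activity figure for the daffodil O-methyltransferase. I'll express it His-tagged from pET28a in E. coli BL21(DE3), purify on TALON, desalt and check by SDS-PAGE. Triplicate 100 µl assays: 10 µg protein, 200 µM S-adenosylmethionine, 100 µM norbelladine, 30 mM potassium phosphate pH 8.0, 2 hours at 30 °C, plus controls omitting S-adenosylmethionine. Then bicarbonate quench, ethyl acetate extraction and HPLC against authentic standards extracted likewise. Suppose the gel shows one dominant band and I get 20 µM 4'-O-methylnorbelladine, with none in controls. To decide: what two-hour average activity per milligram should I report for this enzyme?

If your figure turned out wrong despite clean controls, the first place I would look is the source of the methylation. Omitting S-adenosylmethionine shows that the product needs the cofactor, but it would also silence a contaminating enzyme or a spontaneous reaction. Either would have to supply a sizeable share of your 20 µM to matter. Uncatalyzed methyl transfer to a dilute catechol is far too slow at pH 8 and 30 °C, and would not favor one position cleanly. E. coli is not known for appreciable norbelladine methylation, and any such enzyme would also have to survive TALON purification as a minor component. Both explanations are very unlikely here.

The other thing your controls cannot show is whether the enzyme is working at its best. Plant O-methyltransferases of this type generally use a divalent metal, and you add none, so activity may depend on metal retained through purification. Accumulating S-adenosylhomocysteine may also slow the reaction. These effects could make an optimized initial rate considerably higher, but they don't invalidate a two-hour average under stated conditions. You have converted only 20% of the norbelladine and used 10% of the cofactor, and extracting the standards alongside the samples accounts for recovery.

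Your 20 µM in 100 µl is 2 nmol of product, made by 0.010 mg of protein in 120 minutes. Report about 1.7 nmol per minute per mg, equivalent to 100 nmol per hour per mg or 28 pkat per mg. Describe it as the two-hour average for the purified His-tagged preparation at 30 °C and pH 8.0, with 100 µM norbelladine, 200 µM S-adenosylmethionine and no added divalent metal.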